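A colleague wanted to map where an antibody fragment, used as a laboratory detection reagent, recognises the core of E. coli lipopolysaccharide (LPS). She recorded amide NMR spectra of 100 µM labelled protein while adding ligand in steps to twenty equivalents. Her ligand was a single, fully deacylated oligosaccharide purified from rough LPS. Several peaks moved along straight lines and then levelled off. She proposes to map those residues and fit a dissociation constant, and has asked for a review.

Her plan is sound. Titrations with intact rough LPS can mislead because its fatty acyl chains make it poorly soluble, so the equivalents added overstate what the protein can reach. In that setting, one starts with better-dispersed smooth LPS and avoids fitting an affinity. Her ligand, however, is fully deacylated. It is a soluble sugar of defined mass with no lipid to drive micelle formation, and switching to smooth LPS would only introduce aggregation and variable chain lengths.

She should complete the ordinary analysis as follows.

1. Confirm that the stock and protein were in matched buffer, since a drift in pH also moves peaks. Correct both concentrations for dilution at each point.
2. Follow each assigned peak through the series and compare its height with the ligand-free value. List any that disappear separately, and use only peaks in fast exchange for fitting.
3. Combine the proton and nitrogen changes as Δδ = √(ΔδH² + (0.14ΔδN)²). Select residues whose final values exceed twice the standard deviation of the shifts.
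4. Display those residues on the structure and look for a continuous surface, including across the junction of the two variable domains. Isolated changes far from that surface may be indirect effects.
5. Fit the selected curves to the usual one-site equation, Δδ = Δδmax × [(P + L + Kd) − √((P + L + Kd)² − 4PL)]/(2P), where P and L are total protein and ligand concentrations. Share Kd between residues and give each its own Δδmax.
6. Inspect the residuals for systematic deviations and estimate the uncertainty. If Kd lies far below the protein concentration, quote only an upper limit.

She can then report the binding region and the affinity for this oligosaccharide. The shifts alone will not establish exactly how the sugar sits in the site, but nothing here calls for a different ligand.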